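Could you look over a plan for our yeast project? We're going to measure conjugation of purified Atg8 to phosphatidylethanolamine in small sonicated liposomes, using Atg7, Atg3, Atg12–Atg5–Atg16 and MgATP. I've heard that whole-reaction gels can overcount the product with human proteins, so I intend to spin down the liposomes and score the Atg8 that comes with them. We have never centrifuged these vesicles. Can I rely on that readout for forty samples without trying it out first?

No, run a small pilot, because your result depends on the vesicles coming down and on unconjugated Atg8 staying up. Sonicated liposomes can sediment poorly, and protein can pellet without being lipidated.

The overcounting occurs in human TECPR1 reactions, where ATG7 and ATP produce soluble LC3B that runs with the lipidated form. Whether yeast Atg8 does this is an open question, so let the pilot test that too.

Prepare complete, no-Atg3 and no-ATP reactions for your longest incubation, including a little fluorescent lipid. Run part of each unfractionated. A band at the lipidated position that appears without Atg3 but disappears without ATP signals overlap. The no-ATP lane alone would miss it.

Ultracentrifuge the remainder without detergent and measure the fluorescence left in the supernatant. If much remains, try spinning longer or floating the vesicles. Load equal shares of both fractions, divide the fast pellet band by all Atg8 in the pair, and subtract the no-Atg3 fraction.

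If there is no overlap, score your forty samples by ordinary band shift. Otherwise, fractionate them under conditions that recover your vesicles.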